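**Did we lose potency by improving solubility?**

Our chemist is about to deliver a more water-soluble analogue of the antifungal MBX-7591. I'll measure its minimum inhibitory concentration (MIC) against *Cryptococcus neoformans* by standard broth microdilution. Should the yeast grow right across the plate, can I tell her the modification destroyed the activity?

**Best answer**

You can't from that plate alone. Standard tests run in air, where even the parent compound does little to *C. neoformans* in broth. It inhibits growth in 5% CO2. Your analogue may or may not inherit that trait, but if it does, a good molecule would look dead.

Put parent and analogue on each of two plates, inoculated from one suspension. Incubate one in air and one in 5% CO2, each with drug-free controls, for 72 hours at 35°C. Give her both MICs per compound, and deprioritize the analogue only if it fails in both.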